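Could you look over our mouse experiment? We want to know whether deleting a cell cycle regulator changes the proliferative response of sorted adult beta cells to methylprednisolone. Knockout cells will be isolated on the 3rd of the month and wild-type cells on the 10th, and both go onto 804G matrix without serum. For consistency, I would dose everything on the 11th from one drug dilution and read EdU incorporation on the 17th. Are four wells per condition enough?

Change the dosing dates before deciding on well numbers. Your knockout cells would first meet the drug on culture day 8 and your wild-type cells on day 1. Purified adult rat beta cells in serum-free culture can lose this response by day 6 while staying viable. If mouse cells do likewise, the delay would look like a knockout phenotype, however many wells you used.

1. Count baseline cells and start 1 µM methylprednisolone or vehicle one day after each seeding, on the 4th and the 11th.
2. Refresh medium and drug every three days.
3. Give 10 µM EdU on culture days 4–7, fix each plate on its own day 7, and stain them together.
4. Keep parallel wells under treatment until day 14, then compare live counts with baseline and vehicle.

The window rests on limited rat evidence and has not been established in mice. Check it by also treating some wild-type wells on days 8–14, with EdU on days 11–14 and equally old vehicle controls. If only the day 1 start works, culture age affects your assay.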